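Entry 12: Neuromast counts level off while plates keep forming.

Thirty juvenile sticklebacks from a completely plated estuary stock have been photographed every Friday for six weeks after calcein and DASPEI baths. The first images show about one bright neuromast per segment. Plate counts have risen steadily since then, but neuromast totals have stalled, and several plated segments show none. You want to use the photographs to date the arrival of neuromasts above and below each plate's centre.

Possible cause: DASPEI is reported to become unreliable when the same stickleback is restained. A plate's original neuromast also normally drops out of view, so these photographs cannot separate development from failed labelling.

Remedy: Keep the plate records and first-session neuromast counts, but do not date neuromasts from later sessions.

1. Follow plates in individually housed fish using only calcein, at 0.2% for 10 minutes weekly with two washes. This works for about two months.
2. Chart neuromasts in fish that have never had DASPEI, covering hatchling to fully plated stages. Apply calcein, wait one or two days, then apply 0.025% DASPEI for 15 minutes. Rinse, photograph and retire each fish.
3. Sort these fish by plate count. Tabulate plated and unplated segments by whether neuromasts are absent, confined to the midline or off it. This gives a sequence inferred across individuals.

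Confirmation: Evidence for this fault is thin, and laboratories disagree. Stain unexposed, stage-matched siblings alongside your Friday fish. Consistently higher counts in the siblings would implicate restaining.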